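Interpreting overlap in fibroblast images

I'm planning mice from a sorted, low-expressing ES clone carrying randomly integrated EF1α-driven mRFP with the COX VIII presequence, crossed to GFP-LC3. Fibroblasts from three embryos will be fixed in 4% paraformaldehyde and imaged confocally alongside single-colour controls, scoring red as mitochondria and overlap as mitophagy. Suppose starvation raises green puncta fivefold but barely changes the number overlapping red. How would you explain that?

The interpretation first depends on red marking mitochondria. Incomplete import or misrouting could put mRFP elsewhere, but the COX VIII presequence is an efficient matrix-targeting signal, mRFP is monomeric, and low expression makes saturation of import unlikely. To conceal a severalfold rise in overlap, much of the network would have to be unlabelled or lost in cytosolic haze. Either would be obvious in the red-only controls, so a crisp tubular pattern settles this concern.

A second consideration is what happens after engulfment. GFP-LC3 signal is lost as autophagosomes mature, whereas mRFP tolerates lysosomes comparatively well. Overlap therefore captures a brief intermediate, and some isolated red dots may be lysosomal remnants. Faster turnover could hide increased mitophagy, but mitochondria-containing autophagosomes would have to clear several times faster while the overall population accumulated fivefold. That is possible but unlikely.

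The biology offers a simpler account. Starvation inhibits mTORC1 and induces largely non-selective autophagy, without necessarily generating the signals that mark mitochondria for removal. Starved fibroblasts also tend to elongate their mitochondria as DRP1-dependent fission falls, making them harder to engulf. Many more autophagosomes can therefore form with little increase in mitochondrial capture. Some of the baseline overlap may be mere proximity, but chance overlap would tend to rise with the number of puncta, so it would not explain a flat count.

The likeliest explanation is that starvation induced bulk autophagy while largely sparing mitochondria. The number of mitochondria-associated autophagosomes stayed about the same, and their share of all puncta fell to roughly one fifth. There is no reason to infer reporter failure. The result supports no detectable increase in mitophagy at that time point, while a claim about degradation rate would need a comparison with and without lysosomal inhibition.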